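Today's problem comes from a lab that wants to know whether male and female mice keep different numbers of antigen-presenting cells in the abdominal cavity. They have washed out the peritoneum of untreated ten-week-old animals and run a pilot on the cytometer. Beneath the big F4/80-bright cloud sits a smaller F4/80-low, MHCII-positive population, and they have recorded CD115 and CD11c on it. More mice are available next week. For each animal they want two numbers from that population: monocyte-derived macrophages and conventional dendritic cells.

You probably want to call everything with CD115 a macrophage. But the cells carrying both CD115 and CD11c are a mixture. That subset shrinks without Flt3L, which dendritic cells need, and only partly depends on CCR2, which monocytes need. Call it all macrophages, and every dendritic cell inside it lands in the wrong column. CD64 won't rescue you, and CD206 does only part of the job. What you need is intracellular RELMα.

So next week, keep the cells cold to preserve CD115. Stain for viability, CD45, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115, with CD3, CD19, Ly6G and Siglec-F as your lineage channel. Fix, permeabilize and stain for RELMα, setting its threshold on a fluorescence-minus-one tube treated the same way.

Take live CD45+ lineage-negative singlets. Put aside the F4/80-high macrophages and the Ly6C+ MHCII− monocytes, then plot CD115 against CD11c for the F4/80-low MHCII+ cells. CD11c alone means dendritic cell, even without CD11b. CD115 alone means macrophage, whatever the RELMα. Report cells with neither separately.

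Now for the step that matters most. Call the double-positive count D and its RELMα+ fraction p. Add pD to your macrophages and (1 − p)D to your dendritic cells. Measure p in every mouse, because you cannot assume the sexes share it.

Then check yourselves. Monocytes and CD115− dendritic cells should be essentially negative for RELMα, while the CD115-only cells supply your positive control. Any Ly6C+ cells among the RELMα− double positives are probably maturing monocytes. If the stain separates badly, give all of D to each lineage in turn and report the range.

The evidence comes from small chimera experiments in resting mice, so the negative fraction may not be pure. Testing its Flt3L or CCR2 dependence is how you would find out. Revalidate after any treatment, and remember that these fixed cells cannot go into culture.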